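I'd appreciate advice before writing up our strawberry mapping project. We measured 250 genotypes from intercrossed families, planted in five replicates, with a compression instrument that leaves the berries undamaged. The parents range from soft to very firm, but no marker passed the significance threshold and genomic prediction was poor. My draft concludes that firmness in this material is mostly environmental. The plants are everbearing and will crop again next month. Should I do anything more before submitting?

That conclusion could blame the plants for a weakness of the measurement. Whole-berry compression can miss inherited differences that separate hand scores of skin and flesh reveal, so use the next flush to collect those.

Train your helpers together on nine-point scales for skin strength, judged by rubbing, and flesh firmness, judged by squeezing. On each picking day, assess ripe primary or secondary fruit, aiming for three berries per plot and taking instrument readings beforehand. Model each score with genotype fixed and picking date and assessor random, then repeat the scan on the adjusted means, weighted by replication.

For all three traits, calculate H² = Vg/(Vg + Ve/r), using genotypic variance, residual variance and replicate number. Also measure how well predictions correlate with held-out means across about 100 random 80:20 splits. Both scores should remain primary unless compression matches them on both measures.

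The advantage of scoring rests on limited evidence and its cause is unknown, so let this comparison decide what your paper says.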